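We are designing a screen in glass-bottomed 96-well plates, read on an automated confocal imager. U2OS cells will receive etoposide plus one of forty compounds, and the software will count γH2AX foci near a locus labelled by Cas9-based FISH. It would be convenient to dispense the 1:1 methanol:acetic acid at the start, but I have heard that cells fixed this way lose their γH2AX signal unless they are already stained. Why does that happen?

Acid ahead of the antibodies does remove most γH2AX foci, in wells as on coverslips. The leading explanation is histone extraction, with already bound antibodies perhaps staying behind. Alternatively, the acid may spoil epitopes, which would matter little after binding. Staining finished on methanol-fixed cells survives uncrosslinked, with broadly similar counts but reduced contrast and colocalization in damaged cells. Not every lab sees the same thing, so give one pilot plate to both orders and a methanol-only reference. Program the screen as methanol, primary, secondary, acid and then FISH.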